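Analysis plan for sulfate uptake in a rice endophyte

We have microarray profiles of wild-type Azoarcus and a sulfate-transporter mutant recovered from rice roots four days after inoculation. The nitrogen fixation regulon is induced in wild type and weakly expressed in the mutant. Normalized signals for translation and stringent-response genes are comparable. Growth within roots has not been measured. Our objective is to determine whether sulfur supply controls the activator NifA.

Analysis of NifA will be conditional on showing that the mutant remains inducible in roots. General quiescence would produce the same arrays, whose normalized intensities cannot establish active synthesis, even for translation genes. Support for this alternative is limited to one bacterium in macrophage culture, so we will test it here.

Both strains will carry a culture-validated fluorescent reporter responsive to an unrelated inducer. Separate plants will receive inducer or vehicle shortly after entry and on day four. We will use the shortest pulse giving clear wild-type induction.

The primary outcome will be reporter-positive bacteria divided by all independently labeled bacteria per biological replicate, with thresholds set from vehicle samples. Comparisons will use time-matched wild type, and parallel viable counts will assess death.

An early response will validate delivery to the mutant. Its disappearance in viable cells will be classified as quiescence, while its persistence will trigger work on NifA and root microenvironments. Wild-type failure will render the assay uninformative. Rescue by a usable sulfur source or by complementation will be interpreted only as evidence of shortage.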